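Bafilomycin is meant to halt the last step of cellular recycling, so that turnover can be read from what piles up. Yet it also raises an initiation signal in fed cells, probably through oxidants, and using them as the reference can understate the starvation response. In general, a measuring agent can displace its own baseline.

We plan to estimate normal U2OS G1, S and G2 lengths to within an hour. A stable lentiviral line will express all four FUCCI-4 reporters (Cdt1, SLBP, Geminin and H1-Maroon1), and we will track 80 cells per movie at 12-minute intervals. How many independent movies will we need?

Every replicate shares a probe embedded in working machinery, so any disturbance it causes will survive averaging.

| Role | Recycling | Cell cycle |
|---|---|---|
| Probe | Bafilomycin | H1-Maroon1 |
| Supposed baseline | Fed cells with drug | Reporter line |
| Risk | Signal too high | Cycle too long |

The last entry comes from limited U2OS evidence, with no established mechanism. More movies could just sharpen a wrong estimate.

Bafilomycin is still needed to measure turnover, but the histone marker is dispensable. Because its stable expression can impair proliferation, delete it before packaging and stage cells with the other three reporters. Keep the brightest Cdt1/SLBP double positives, often quiescent or senescent, out of the G1 sort. Verify growth against parental cells, then calculate replicate numbers from the variation between pilot movies of this line.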